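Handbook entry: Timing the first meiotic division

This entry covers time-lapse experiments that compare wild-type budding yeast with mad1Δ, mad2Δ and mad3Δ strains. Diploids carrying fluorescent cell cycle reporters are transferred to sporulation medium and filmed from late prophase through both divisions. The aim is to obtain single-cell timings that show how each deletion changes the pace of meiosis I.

Anaphase I is usually scored by nucleolar Cdc14 release, but mad1Δ and mad2Δ cells, unlike mad3Δ, often release Cdc14 before kinetochores split, exaggerating their speed.

1. Image Rec8-GFP with Mtw1-tdTomato in every strain, because cohesin loss still tracks anaphase.
2. Mark kinetochore reclustering (t0) and splitting (t1), which identify prophase exit and metaphase entry.
3. Mark anaphase (t2) at abrupt, sustained loss of bulk Rec8. Ignore the pericentromeric remnant, since it lasts until meiosis II.
4. Report t1 − t0 and t2 − t1 separately, because these two mutants lengthen the first and shorten the second.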